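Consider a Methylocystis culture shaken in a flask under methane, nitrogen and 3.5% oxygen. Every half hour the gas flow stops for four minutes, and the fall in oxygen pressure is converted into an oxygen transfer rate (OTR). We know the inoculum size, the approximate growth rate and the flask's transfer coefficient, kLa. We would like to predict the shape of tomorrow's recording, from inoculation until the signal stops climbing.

Start from OTR = kLa × (C* − C), where C is dissolved oxygen and C* its saturation value. With C* fixed, uptake rises exponentially until C nears zero, giving a corner.

However, C* follows headspace oxygen, and equal uptake removes a sixfold larger fraction at 3.5% than in air. C* therefore dips during closures and drifts down as respiration grows, lowering the ceiling as demand approaches it.

Draw an hours-long shoulder levelling slightly below kLa × C* for the feed. This explanation is plausible but unproven, and cellular oxygen affinity may contribute. Check the raw pressures for depletion.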